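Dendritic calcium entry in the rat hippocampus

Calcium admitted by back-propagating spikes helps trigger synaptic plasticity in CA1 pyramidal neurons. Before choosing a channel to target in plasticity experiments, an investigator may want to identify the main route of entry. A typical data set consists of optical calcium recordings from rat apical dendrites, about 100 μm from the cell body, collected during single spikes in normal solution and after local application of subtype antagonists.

Measure the spike where you measure calcium, under every antagonist. The familiar estimate, 1 − drug/control, gives an approximate share only when the drug is selective and that spike is preserved.

Both kinds of departure occur in proximal apical dendrites of mouse layer-5 neurons. The T-type antagonists ML218 and NNC 55-0396 together lower the spike, so some of the lost calcium probably belongs to other channels. N-type block deprives BK potassium channels of their trigger, broadening the spike enough to increase calcium. The evidence is limited and varies between laboratories. Effects in rat CA1 could differ even in direction, so establish them as follows.

1. Load a voltage dye such as JPW1114 for 30 minutes and repatch with dye-free solution. Image at 20 kHz, correct for bleaching, and average about four trials per condition. Plan on 8–10 cells. You do not need a millivolt calibration, but somatic recordings are no substitute.

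2. Match the location and drug delivery in your calcium recordings, which may come from separate cells. Use 2 mM Cal-520FF at about 20 kHz. Fit ΔF/F with a product of sigmoids and differentiate to estimate the current's time course.

3. Compare spike heights. Then align the peaks, subtract control from drug, and judge differences against prestimulus noise at 0–0.5, 0.5–1 and 1–2.5 ms after the peak. Broadening in the first window, before the calcium current peaks, suggests tight BK coupling. L-type or SK block tends to act later.

4. If broadening is early or calcium increases, apply 1 μM iberiotoxin to block BK before adding the antagonist. Calculate 1 − (signal with both)/(signal with iberiotoxin), which describes the broadened spike. An increase that becomes a decrease supports coupling, while similar reductions with and without iberiotoxin suggest little BK distortion.

5. If the spike becomes smaller, report both the voltage and calcium changes, leave the channel's share unresolved, and repeat with a chemically unrelated antagonist.

Until voltage data exist, report drug-sensitive fractions that may include spike effects, and do not rank the routes.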